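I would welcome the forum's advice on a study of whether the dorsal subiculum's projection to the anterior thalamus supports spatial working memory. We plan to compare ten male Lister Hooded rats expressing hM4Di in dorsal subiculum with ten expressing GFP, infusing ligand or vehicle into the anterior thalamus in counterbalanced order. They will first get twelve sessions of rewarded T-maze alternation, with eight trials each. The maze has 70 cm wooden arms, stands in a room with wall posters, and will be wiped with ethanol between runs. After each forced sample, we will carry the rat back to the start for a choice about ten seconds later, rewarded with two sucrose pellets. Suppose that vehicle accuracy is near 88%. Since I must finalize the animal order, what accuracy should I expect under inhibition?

The tempting prediction is a large deficit, because anterior thalamic lesions severely impair alternation and the dorsal subiculum supplies a major input. However, terminal inhibition is partial and affects only one route. The indirect pathway through the mammillary bodies remains available, as does ascending head direction information.

Several other concerns are minor. The GFP group controls for off-target ligand effects, counterbalancing handles order, and 88% accuracy leaves ample room to fall toward the 50% chance level.

The main question is whether this task requires the inhibited projection. A rat can alternate using the wall posters, its heading, features of the maze itself or, to some degree, its previous turn. With a stationary maze and the same start, all of these give the same answer. Ethanol reduces odor trails, but it leaves the other strategies intact and may not erase the distinctive smell or texture of wooden arms. Carrying the rat back does not put any cues into conflict either.

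Could the memory load expose a deficit anyway? Eight trials create some interference, but a ten-second delay after twelve training sessions is undemanding. Rats deprived of one source of spatial information could plausibly use another, so normal accuracy would not show that the projection is unimportant.

The best expectation for the stated design is therefore about 85% under inhibition, with little or no detectable difference from vehicle or GFP controls. Confidence in a small effect is moderate, and the exact figure is a judgment. Extra animals would not remedy the redundancy of the cues.

The order should stay at ten per group, with one change to the test: include trials in which the maze is rotated between sample and choice, rewarding alternation in room coordinates so that maze-bound cues become unreliable. The group-by-infusion interaction on those trials should be the primary comparison, since a deficit is likelier there, though not assured.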